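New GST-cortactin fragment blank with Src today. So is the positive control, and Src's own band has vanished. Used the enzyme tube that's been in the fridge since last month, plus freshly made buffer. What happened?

Your Src has most likely died in the fridge. Losing both the positive control and Src autophosphorylation means the whole assay failed, so this says nothing yet about your cortactin fragment. I'm assuming the missing Src band is on an autorad or phosphotyrosine blot. If it's missing by total protein detection, the enzyme degraded, precipitated, stuck to the tube or was left out.

These are the causes, likeliest first:

1. The enzyme is inactive. Dilute kinase often won't survive a month at 4 °C. Thaw an aliquot from −80 °C or get a new vial.
2. The new buffer is wrong. Missing magnesium, excess EDTA or a badly wrong pH would give the same blank. Remake it with 50 mM HEPES, pH 7.5, 10 mM MgCl2, 1 mM DTT and 0.1 mM vanadate. Check that ATP went in too, at about 100 µM, especially if the old buffer already contained it.
3. The ATP or detection failed. Use fresh ATP, and check the isotope's reference date or the transfer, antibodies and ECL.

To separate these on one gel, test fridge and fresh Src, each in today's buffer and in the old or a carefully remade batch. Use your positive control substrate for 20 minutes at 30 °C. If only fresh Src works, discard the fridge tube. If both enzymes fail only in today's buffer, discard the buffer. If all four are blank, look at ATP and detection. For a blot, a lane of pervanadate-treated cell lysate checks detection independently.

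Include your cortactin fragment and GST alone with fresh Src and good buffer, and you may get the real result on the same gel. If the controls recover but the fragment stays blank, check that it is intact and covers the main Src sites, Y421, Y466 and Y482 in mouse.

Store Src in single-use aliquots at −80 °C with at least 10% glycerol, and dilute it just before use.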